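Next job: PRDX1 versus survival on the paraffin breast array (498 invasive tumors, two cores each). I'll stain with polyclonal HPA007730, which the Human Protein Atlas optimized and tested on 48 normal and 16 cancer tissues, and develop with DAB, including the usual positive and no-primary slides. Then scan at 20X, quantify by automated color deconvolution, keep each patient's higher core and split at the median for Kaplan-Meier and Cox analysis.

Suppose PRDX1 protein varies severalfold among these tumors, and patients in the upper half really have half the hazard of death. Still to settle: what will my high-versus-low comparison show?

Let's start with what the stain has to do. For a median split, we only need it to rank tumors approximately correctly, and we have a severalfold spread to work with.

First, could the polyclonal be reporting other proteins? Related peroxiredoxins are plausible targets, and the no-primary slide would not reveal that. But PRDX1 is abundant, roughly a thousandth of cell protein, and this is an affinity-purified antibody already worked up on fixed tissues. To scramble our ranking, off-target staining would have to vary about as much as the severalfold PRDX1 signal. Tissue testing does not prove specificity, but nothing here suggests interference that large.

Next, does anything saturate? DAB becomes nonlinear when dark, so a fourfold protein difference might give only a twofold signal difference. Compression preserves order, though, and even a ceiling on the top quarter leaves those tumors in the high group. We would lose the split only if more than half approached the ceiling. That is unlikely at a dilution optimized across tissues, and it would be obvious in the intensity histogram.

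Then we have sampling. Taking the higher of two cores shifts scores upward, but it shifts the median too. Patients with only one usable core will score slightly low, and heterogeneity will swap some tumors near the cut-off. If roughly 10 to 20% land on the wrong side, we retain about 60 to 80% of the log hazard ratio, turning 0.5 into about 0.57 to 0.66. Assuming 150 deaths, our standard error is about 0.16, against an effect of 0.42 to 0.55.

So we should see better survival in the high-PRDX1 group, with separated Kaplan-Meier curves and a high-versus-low hazard ratio around 0.6. With that many deaths, the 95% interval would be roughly 0.44 to 0.83, so the comparison will probably be significant. We can run it as planned.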